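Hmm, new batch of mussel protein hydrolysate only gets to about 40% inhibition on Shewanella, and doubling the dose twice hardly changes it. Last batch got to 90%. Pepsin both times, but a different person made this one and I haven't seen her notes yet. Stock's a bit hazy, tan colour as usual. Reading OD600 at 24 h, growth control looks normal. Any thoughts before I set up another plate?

I'd first suspect that the haze is being read as growth. Each doubling adds more turbidity, which can cancel out better inhibition and give a false plateau. If you still have the plate, subtract any time zero readings or sample blanks, and spot dilutions from the top dose and growth control onto agar. Far fewer colonies than the OD suggests would mean the batch is working.

These are the causes I'd consider, in order:

1. The sample is contributing to OD600. She may have clarified it less thoroughly, leaving fine solids or lipid. Spin an aliquot at 10,000 to 15,000 g for 15 minutes, avoid any fat layer, and subtract a cell-free blank at every dose. Incubate the blanks too, as precipitate can develop in broth.

2. The active material has reached its solubility limit, so adding more does little. Suspect this if viable counts also plateau and the wells contain sediment. Compare the pH of both stocks, measure soluble peptide after spinning, and try a more dilute stock at the old batch's pH.

3. The digest is weaker, and the extra peptide is feeding the Shewanella. Incomplete digestion would also explain the haze. Compare batches by OPA assay or Tricine gel, and if they differ, redigest with fresh pepsin made up in dilute HCl.

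4. The stock is contaminated. Streak some on agar and watch for rising OD in the blanks. If it grows, remake it and sterilise through a 0.22 µm low binding filter.

On the next plate, run the new batch both as it is and clarified, beside the old one if any remains, with matched peptide concentrations and pH. Read at zero and 24 hours, and do viable counts on the top two doses.

When you get her notes, check the spin and filtration, digestion pH, how she stopped the pepsin, final pH and how she calculated concentration. Heat can weaken lactoferrin digests and might affect mussel too, so if her batch got more heat, compare her stop with an unheated pH 8.0 stop on one split digest. If the methods match and counts confirm weak activity, digest the old and new mussel material side by side.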